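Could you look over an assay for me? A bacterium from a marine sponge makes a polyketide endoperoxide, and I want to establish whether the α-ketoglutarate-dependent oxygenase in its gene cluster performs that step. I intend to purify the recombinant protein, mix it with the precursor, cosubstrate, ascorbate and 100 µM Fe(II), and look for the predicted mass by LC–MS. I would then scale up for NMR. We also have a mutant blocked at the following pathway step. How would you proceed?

Make your main reaction one with no added iron, and keep the supplemented version only as a comparison. The fungal enzyme NvfI, from the same family, gives mainly its natural endoperoxide when unsupplemented. With 100 µM Fe(II) it gives a hemiacetal isomer, presumably through rearrangement of the peroxide by free iron. That isomer has the predicted mass and survives isolation. Should your enzyme behave similarly, you could solve a structure perfectly and still give the gene the wrong function.

First, purify the protein in buffers free of EDTA, so that you do not strip out whatever metal it carries.

Second, borrow the NvfI conditions as a starting point. Use about 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, and incubate at 30 °C for 2.5 hours.

Third, set up two more tubes, identical except that one contains 100 µM FeSO₄ and the other 1 mM EDTA. The chelator control matters because turnover without a supplement does not show that an enzyme is metal independent. NvfI works on the metal already present, and EDTA abolishes its activity.

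Fourth, extract the metabolite that accumulates in your blocked mutant and run it in the same LC–MS sequence. Compare retention times at the predicted mass, since the mass alone cannot distinguish isomers.

Fifth, if the unsupplemented tube shows no turnover, your protein might have kept too little metal. I would try roughly one iron per enzyme, or 10 µM here, with no promise that it will work. Check any resulting product against the mutant's metabolite too.

Finally, choose the preparative conditions from those chromatograms. If the reactions with and without iron give the same product, you can supplement. Otherwise, leave the supplement out and take the product made without it to NMR.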